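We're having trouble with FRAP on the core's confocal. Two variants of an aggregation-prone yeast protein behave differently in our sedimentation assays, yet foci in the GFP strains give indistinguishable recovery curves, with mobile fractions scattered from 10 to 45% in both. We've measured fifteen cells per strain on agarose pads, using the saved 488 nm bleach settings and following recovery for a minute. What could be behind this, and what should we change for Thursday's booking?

My best bet is that measurement scatter is hiding any difference. Yeast foci drift out of focus easily, and saved settings may bleach much of the cell's small soluble pool, limiting recovery by a different amount in each cell.

Before Thursday, check your existing movies for drift and for loss of whole-cell fluorescence after the bleach. Subtract background, normalize to the whole-cell signal, and plot mobile fraction against focus size and cell brightness. A trend would suggest that you need to match cells more closely.

At the booking, use a small spot and the shortest pulse that removes about 60 to 70% of the focus signal. Take ten prebleach frames, open the pinhole to about 2 Airy units, and use focus lock if available. Include unbleached cells to measure imaging losses and fixed cells to check for reversible GFP bleaching.

A minute may also be too short. If the curves are still rising, image every second for 20 seconds, then every 5 to 10 seconds for five minutes. Use fresh pads made with medium, since starvation can change mobility, and work toward 25 to 30 cells per strain across three cultures.

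If clean curves still overlap, the result may be real, because sedimentation reflects aggregate amount and size, whereas FRAP measures exchange. I'd then try SDD-AGE and confirm that the GFP fusions themselves sediment differently. If your protein is Sup35 and the label is a co-expressed NM-GFP fragment, run strains without it alongside, since tagged NM can sometimes erase a difference in aggregate size. If it does, switch to a full-length fusion that preserves the untagged difference.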